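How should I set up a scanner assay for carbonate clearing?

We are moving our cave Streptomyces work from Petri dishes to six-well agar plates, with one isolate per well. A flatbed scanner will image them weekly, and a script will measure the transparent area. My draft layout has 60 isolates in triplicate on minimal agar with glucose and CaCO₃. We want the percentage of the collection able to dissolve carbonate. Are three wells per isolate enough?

Transparent pixels appear when a colony dissolves the suspended carbonate around it, so each measurement reflects an isolate's behaviour on one particular medium. Glucose can suppress that behaviour in cave Streptomyces on minimal agar, although it encourages clearing on dilute nutrient agar. Your triplicates could agree perfectly, with healthy growth, while missing most of the dissolvers. Spend wells on a sugar-free condition before spending them on replicates.

1. Fill your primary wells with a medium containing only L-asparagine (0.5 g/l), K₂HPO₄ (0.5 g/l), MgSO₄·7H₂O (0.2 g/l), FeSO₄·7H₂O (0.01 g/l), agar (10 g/l) and CaCO₃ (2 g/l). Keep it mixed and dispense equal volumes. State your nitrogen source, as ammonium salts can drive acidification.
2. Give every isolate a matching well supplemented with 5 g/l glucose, because some may depend on sugar.
3. Use any remaining capacity for 1:100 nutrient agar with 2.5 g/l CaCO₃, at 0 and 2 g/l glucose. The version lacking glucose has the lowest priority.
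4. Inoculate all conditions with all isolates and scan through four weeks at 28°C. Set the clearing threshold against uninoculated wells of each medium, and have the script log growth separately.
5. Export the percentage positive per medium and the percentage positive anywhere. The second figure is a floor, since other conditions might reveal more.
6. For the paired minimal wells, tally "clears only without glucose" and "clears only with glucose". The larger tally indicates which way sugar acts in your collection. Do check this, because the evidence comes from a narrow range of strains and supplies no correction factor.

Have the script withhold a negative call whenever the sugar-free minimal well is missing. Otherwise, label blank isolates "no detectable dissolution" and name the media. Even a strong scanner signal establishes only laboratory capacity.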